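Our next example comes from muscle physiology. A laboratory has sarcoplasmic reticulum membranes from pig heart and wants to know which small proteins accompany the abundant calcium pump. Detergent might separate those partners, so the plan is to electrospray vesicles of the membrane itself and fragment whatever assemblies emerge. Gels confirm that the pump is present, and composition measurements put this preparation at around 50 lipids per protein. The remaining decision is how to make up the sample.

Native membranes like this one hold roughly twentyfold less lipid per protein than lipid-rich synthetic liposomes. With less to strip away, a weak supercharger should be enough. The same crowding encourages aggregation, so copying a liposome recipe, with glycerol removed and glycerol carbonate added, overlooks the need to keep spraying for thousands of microscans.

We therefore deliberately include ordinary glycerol, which gently raises charge and helps keep membranes stable. Form 100–200 nm vesicles by nitrogen cavitation and clean them on a 100 kDa filter. The final mixture contains 5% glycerol by volume, 500 mM ammonium acetate and about 300 μg/mL protein. Using consistent 4–5 μm emitters, try −160 V desolvation at 300 °C, with the collision cell near 5 V. Then select each released assembly and fragment it with electrons and collisions together.

Carrying this bacterial recipe over to heart tissue is an extrapolation. Test it by leaving glycerol out of one aliquot, changing nothing else, and comparing signal duration and the number of resolved complexes.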